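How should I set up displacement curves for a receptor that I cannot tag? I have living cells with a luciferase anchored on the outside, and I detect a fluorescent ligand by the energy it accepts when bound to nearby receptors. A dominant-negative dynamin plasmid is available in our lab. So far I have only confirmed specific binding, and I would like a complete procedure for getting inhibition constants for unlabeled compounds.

A bystander BRET signal reports both how many receptors are on the surface and what fraction of them hold tracer. A competition fit assumes that only the fraction changes. Dominant-negative dynamin cannot guarantee this, because receptors can still arrive from inside the cell.

At β2-adrenergic receptors, two hours at room temperature with low concentrations of the inverse agonist ICI118,551 raises the signal despite the dynamin block. Incubating on ice gives a normal curve. Increased surface delivery is a plausible but untested cause, and the effect is established only for that pair, so build a temperature check into your procedure.

1. Transfect receptor, luciferase and mutant dynamin DNA at roughly 20:1:5. Weak receptor expression may leave nothing to measure.
2. Prepare two matching plates in HEPES-buffered saline, with fixed tracer and a competitor series. For β2, use 300 nM BODIPY FL-propranolol. Reserve wells for no tracer, tracer alone and saturating competitor.
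3. Hold one plate on ice and the other at room temperature for two hours.
4. Add substrate without washing and measure before the cold plate warms. With Gaussia luciferase, use 5 µM native coelenterazine and take the 530 nm/480 nm emission ratio.
5. Subtract the no-tracer ratio and set tracer alone to 100%.
6. Look for reproducible values above 100% at low doses. If they vanish on ice, adopt the cold condition. If they remain, test for optical interference in cells lacking transfected receptor. Never delete them or conceal them with a fixed plateau.
7. Fit a steadily falling curve to a one-site model. Calculate Ki = IC50/(1 + [tracer]/Kd), with tracer Kd determined at the same temperature.

Cold slows equilibration and may alter affinity, so verify that extra incubation time does not move the IC50, and state your temperature. If both plates behave normally, room temperature is a reasonable choice.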